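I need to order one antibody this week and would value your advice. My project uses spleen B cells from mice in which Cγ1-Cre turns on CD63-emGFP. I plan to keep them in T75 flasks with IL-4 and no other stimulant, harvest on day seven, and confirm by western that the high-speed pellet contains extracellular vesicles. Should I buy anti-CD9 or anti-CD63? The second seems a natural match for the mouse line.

Buy anti-CD9. Despite the reporter, CD63 is not reliably detected in vesicle pellets from these cells after a week in IL-4 alone, and neither is CD81. CD9 is. CD63 gives a strong band when the cultures receive LPS as well as IL-4, probably in part because that combination induces the reporter more efficiently. With your stimulus, an empty CD63 lane could lead you to throw away a usable harvest.

Cell Signaling 98327S at 1:1000 is a suitable choice. Load 10 µg of pellet protein and keep reducing agent out of the sample buffer.

Set up one extra flask with complete medium and no cells, using the same exosome-depleted serum, since serum may contribute CD9. Incubate and spin it with the others, and load the pellet from the same volume of medium as your sample.

Matching bands in the two lanes mean that CD9 cannot vouch for the harvest. A clearly stronger sample band supports it, without ruling out debris. Order the CD9 antibody, and judge each harvest against that extra flask.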